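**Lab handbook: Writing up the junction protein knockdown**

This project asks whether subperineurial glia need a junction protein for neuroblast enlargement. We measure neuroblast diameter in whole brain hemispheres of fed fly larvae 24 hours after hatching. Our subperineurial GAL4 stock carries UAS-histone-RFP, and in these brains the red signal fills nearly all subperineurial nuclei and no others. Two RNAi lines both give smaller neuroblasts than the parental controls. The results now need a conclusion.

1. Take the driver's name at face value here. A name misleads when the line also reaches other cells at the age and site assayed, as moody-GAL4 does with early brain neuropil glia. The RFP in these very brains is confined to the intended subtype, so no further crosses are needed.
2. Compare mean diameters per larva between each knockdown and its parental controls, because larvae are the independent units.
3. If both differences hold, report a subperineurial requirement in the brain at 24 hours, since that is what was tested.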